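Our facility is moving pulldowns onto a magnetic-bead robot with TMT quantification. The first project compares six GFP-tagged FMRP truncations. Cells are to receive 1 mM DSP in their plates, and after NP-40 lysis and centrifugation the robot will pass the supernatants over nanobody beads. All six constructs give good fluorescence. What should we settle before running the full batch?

Settle the DSP dose, because the robot only receives what stays in the supernatant. At 1 mM, an FMRP fragment can be mostly pelleted, and TMT normalization cannot restore the missing complexes. The soluble range is more likely 1–10 µM, well beyond a few twofold dilutions, so make 10 µM your provisional setting.

Give each construct eight wells at 0, 0.5, 1, 5, 10, 25, 50 and 100 µM fresh DSP, matching the production cell density and volume. Incubate in PBS for 30 minutes at room temperature, followed by 15 minutes in 20 mM Tris, pH 7.5. Lyse and centrifuge as planned. On reducing blots of equal cell equivalents, calculate pellet signal divided by supernatant signal for the bait and a known partner. Adopt the highest shared dose that leaves all ratios near their untreated values.

The range is supported for only one fragment, so don't let one truncation stand in for the rest. Before the batch, check for crosslinked species on non-reducing gels and compare partner recovery with DSP omitted.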